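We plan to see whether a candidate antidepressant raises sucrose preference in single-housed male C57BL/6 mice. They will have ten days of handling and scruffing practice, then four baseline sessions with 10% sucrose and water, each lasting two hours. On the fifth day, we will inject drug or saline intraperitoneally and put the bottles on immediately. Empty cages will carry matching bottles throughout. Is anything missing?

Most reviewers would ask about leaking spouts, but your empty cages let you subtract the drip.

I am more concerned that you add a new procedure on the very day you read a proportion. A proportion is only as trustworthy as the quantity it is scaled to, and that quantity may have a response of its own. Plant biologists meet this when they use the reducing agent DTT to set a peroxide sensor's minimum. In leaves with altered redox balance it can oxidise the sensor instead, probably by provoking peroxide production, so oxidation is understated.

Your scale is sucrose plus water. Even in well-handled mice, an unfamiliar injection can add about half a millilitre of water while leaving sucrose nearly unchanged. Stress is the likely reason, though the evidence is limited. Preference could drop in both groups and bury a real benefit.

Scruffing practice therefore isn't enough. After your uninjected sessions, give real saline injections immediately before sessions on consecutive days, continuing to the drug day, and allow about two weeks. Judge readiness by water intake on injected days. Three sessions running with water and preference in their uninjected ranges is a sensible, if unvalidated, rule. Use those as your baseline, keep the saline group, and analyse both volumes.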